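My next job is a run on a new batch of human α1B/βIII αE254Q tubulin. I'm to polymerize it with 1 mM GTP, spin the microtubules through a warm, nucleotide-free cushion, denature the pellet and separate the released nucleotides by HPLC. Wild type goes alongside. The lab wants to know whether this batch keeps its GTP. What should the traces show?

This is a polymer with one small change in every subunit, and repetition probably magnifies such changes. Pure Q assembles too quickly, curves and has half the expansion of the best mimic. If I were after cap geometry, I'd need roughly 20% Q with 80% αE254N, adjusted to wild-type speed.

Those oddities may well appear in my tube. But I'm only identifying the bound nucleotide, and Q retains GTP despite its unusual lattice.

Wild type should give roughly equal GTP and GDP, since α-tubulin keeps its GTP while the one on β-tubulin is hydrolysed. A good mutant batch should give nearly all GTP. I'll run the αE254Q unmixed.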